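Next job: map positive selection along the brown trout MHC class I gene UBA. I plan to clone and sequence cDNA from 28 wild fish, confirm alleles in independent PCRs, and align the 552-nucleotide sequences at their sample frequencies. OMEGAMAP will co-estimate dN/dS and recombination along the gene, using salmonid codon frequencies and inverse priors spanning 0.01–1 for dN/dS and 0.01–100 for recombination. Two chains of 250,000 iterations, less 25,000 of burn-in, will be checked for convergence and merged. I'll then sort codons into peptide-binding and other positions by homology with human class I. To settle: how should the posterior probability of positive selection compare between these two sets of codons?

Let's start with the biology. We expect peptide-binding codons to be enriched for dN/dS above one, with most structural positions below it. Borrowing human contact positions may misclassify a few trout codons, but that should only blur the contrast.

Now let's write down what we are calculating. The posterior probability of positive selection is the fraction of samples in which a codon's dN/dS exceeds one. Our inverse prior runs from 0.01 to 1, so it gives zero weight to every value above one. Because the posterior is proportional to prior times likelihood, no amount of sequence evidence can put weight there. Strongly selected codons will simply pile up just below the ceiling. Both chains can converge perfectly on that truncated answer, and the wider recombination prior does nothing to help.

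As planned, we will get a probability of zero in both sets of codons, although peptide-binding positions may have higher mean dN/dS. We should widen the dN/dS prior, for example to 0.01–100, which puts equal prior weight on either side of one, and check that estimates don't press against the new limit. After that rerun, we would expect higher probabilities at the peptide-binding codons.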